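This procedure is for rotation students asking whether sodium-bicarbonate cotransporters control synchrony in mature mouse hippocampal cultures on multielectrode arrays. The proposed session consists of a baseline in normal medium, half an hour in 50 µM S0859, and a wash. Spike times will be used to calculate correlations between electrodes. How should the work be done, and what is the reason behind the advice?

1. Omit the proposed treatment. Synchrony depends on inhibition, and in these cultures 50 µM S0859 abolishes spontaneous GABA-A currents, with onset in 2–4 minutes. Recovery after washing would not identify the cause of a change.
2. Understand how far the explanation goes. The block is known to be postsynaptic, because responses to applied agonist are also strongly suppressed. Its molecular target is unknown. The drug might act on the receptors, or transport inhibition might shift pH or anion gradients. Either would confound synchrony.
3. Compare NBCe1-deficient cultures with wild-type littermate cultures, since the deficient neurons still respond to a GABA-A agonist. Use embryos, as the mice die young. A null result leaves other isoforms untested.
4. Vet any lower dose, because its effect on these currents is not established. Record responses to focal 30 µM isoguvacine in 1 µM tetrodotoxin, before and through the half-hour exposure. Reject the dose if they weaken.
5. Ascribe a drug effect to the transporters only if agonist responses are preserved and the genetic result matches.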